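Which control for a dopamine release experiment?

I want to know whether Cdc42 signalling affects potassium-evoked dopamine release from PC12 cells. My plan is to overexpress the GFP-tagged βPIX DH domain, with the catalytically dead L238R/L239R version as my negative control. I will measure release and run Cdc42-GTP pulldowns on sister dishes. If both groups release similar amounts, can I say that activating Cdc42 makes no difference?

Best answer: No, because Cdc42 may be activated in both groups. In PC12 cells, the overexpressed βPIX DH domain raises Cdc42-GTP even when it is dead, and your comparison hides whatever the two forms share.

The essential addition is GFP alone. Results differ between labs, so transfect all three groups together, harvest them together and compare Cdc42-GTP divided by total Cdc42. If the mutant reproducibly departs from GFP in either direction, it is not inert.

Also examine endogenous βPIX's association with myosin IIB. You could immunoprecipitate βPIX with an antibody that binds outside the DH domain and blot for both proteins. Less myosin per recovered βPIX than with GFP means reduced association.

Why would a dead domain activate anything? It probably competes for myosin II, freeing the cell's own exchange factors from inhibition. However, active Cdc42 also breaks up those complexes, so dissociation could follow activation. Your choice of control is the same either way. Add the GFP dishes and judge dopamine release with each fragment against them.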